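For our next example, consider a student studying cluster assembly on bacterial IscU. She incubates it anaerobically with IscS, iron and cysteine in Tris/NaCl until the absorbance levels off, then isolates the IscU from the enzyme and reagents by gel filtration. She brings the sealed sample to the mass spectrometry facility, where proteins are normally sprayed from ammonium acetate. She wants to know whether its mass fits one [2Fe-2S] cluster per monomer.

You may remember that acetate causes trouble when we watch assembly happen during infusion. In that experiment, IscS must turn over in the spray solution, and acetate inhibits it. We would then use ammonium formate and check its remaining effect optically.

But look at where this student's catalysis happened. The cluster was made in Tris, and the enzyme and substrates were removed before she reached the facility. There is no assembly left for the spray buffer to slow, and she is asking only for a mass. Ammonium acetate is the right place to start.

So she proceeds normally. She exchanges the sample into deoxygenated ammonium acetate, keeps air out because the cluster is fragile, and sprays promptly with gentle source settings. She deconvolutes the spectrum and subtracts the mass of cluster-free IscU. An increase of roughly 174–176 Da fits one [2Fe-2S] cluster, whereas a ladder of 32 Da steps alone suggests sulfur adducts. If the assignment is ambiguous, a preparation made with iron-57 should shift the peak by about 2 Da. She needs no buffer comparison to report that mass.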